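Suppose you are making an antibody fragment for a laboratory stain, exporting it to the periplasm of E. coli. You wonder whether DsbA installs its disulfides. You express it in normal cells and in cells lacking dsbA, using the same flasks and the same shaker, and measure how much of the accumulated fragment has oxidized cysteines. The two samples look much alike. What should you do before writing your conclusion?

Grow both strains again in completely filled, tightly capped tubes, keeping an aerated pair beside them. Start with few cells, so most of the fragment is made after oxygen falls, and acid-quench as soon as you uncap. Why bother? In air, disulfides can form without DsbA faster than the cells double, and matching your flasks leaves that route open. Now compare the strains within each condition. Your fragment may or may not behave this way, but a gap that opens in the sealed tubes shows that it depends on DsbA when oxygen is scarce.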